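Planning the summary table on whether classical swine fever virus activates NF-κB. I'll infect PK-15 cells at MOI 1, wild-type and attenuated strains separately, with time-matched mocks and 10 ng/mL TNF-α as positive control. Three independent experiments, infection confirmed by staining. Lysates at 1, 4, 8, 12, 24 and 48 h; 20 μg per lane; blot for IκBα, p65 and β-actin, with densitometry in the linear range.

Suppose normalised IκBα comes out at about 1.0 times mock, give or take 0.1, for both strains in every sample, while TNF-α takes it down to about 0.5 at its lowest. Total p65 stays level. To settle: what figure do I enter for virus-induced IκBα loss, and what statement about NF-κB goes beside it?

My first question is whether TNF-α is a fair yardstick. It reaches every cell at once, whereas MOI 1 initially infects roughly 63% of them. Still, a TNF-sized response in that fraction would bring the lysate to about 0.7, clearly outside my scatter, and later spread should reduce the dilution. Actin normalisation would hide a loss only if actin fell in step with IκBα. That is unlikely with equal protein loading, level p65 and a virus that is generally non-cytopathic in PK-15 cells.

Could I miss a dip before the first hour? IκBα can be degraded within minutes and resynthesised in about an hour, so it is possible. However, the pulse would have to be triggered by attachment or entry, recover fully by 1 h, and leave no overshoot or later response. Entry is staggered, and replication and viral protein production unfold over the hours I do sample. A hidden pulse is therefore an unlikely explanation, and matters only if I want to make a claim about those first minutes.

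I also have to remember that the blot measures degradation net of resynthesis, and NF-κB itself induces IκBα. Weak or unsynchronised signalling could stay within 10% of mock. Strong activation would need those rates to balance at all six times for both strains, which is less plausible than little or no response. This limits my wording without changing the figure. Level total p65 adds no evidence about activation, since activation moves p65 without needing to change its amount.

I'll enter approximately 0% IκBα loss for both strains (1.0 ± 0.1 times mock), against about 50% for TNF-α. Beside it I'll write: "No evidence of canonical NF-κB activation, as assessed by net IκBα loss, in PK-15 cells at the sampled times from 1 to 48 h; nuclear translocation and transcriptional activity were not measured."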